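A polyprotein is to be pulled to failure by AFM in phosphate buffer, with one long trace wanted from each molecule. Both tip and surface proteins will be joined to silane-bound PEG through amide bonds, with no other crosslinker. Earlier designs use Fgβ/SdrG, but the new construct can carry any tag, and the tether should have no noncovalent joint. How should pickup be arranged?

Abandoning a reusable handle means that the attachments meet their full load on first use. That costs strength when they depend on earlier pulls to toughen them.

Maleimide-thiol anchors appear to be such a case. Reversible cycling probably opens their succinimide rings by hydrolysis and strengthens them, so covalent pickup, with its single pull, can give a lower maximum.

That process requires a succinimide ring in the load path. These amide anchors contain none, so there is no ring-opening benefit to lose. Use ordinary covalent pickup, with SpyCatcher on the tip and SpyTag on the polyprotein. Allow contact time for the bond to form, retract to rupture, and accept single tethers showing the expected unfolding pattern.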